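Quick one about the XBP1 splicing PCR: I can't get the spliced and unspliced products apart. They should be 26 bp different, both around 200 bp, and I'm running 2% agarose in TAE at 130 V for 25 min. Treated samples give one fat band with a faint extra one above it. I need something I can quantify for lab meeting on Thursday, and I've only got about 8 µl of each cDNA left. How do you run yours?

Your gel is too low in percentage and the run too short for a 26 bp gap, so I'd switch to 3% and run it much longer. The fat band is probably both products, and the faint upper one is most likely a heteroduplex of spliced and unspliced strands.

1. Rerun any leftover PCR product first, since that costs no cDNA. Otherwise, use 1 µl of cDNA in a 25 µl reaction for about 26 to 28 cycles, as overcycling encourages heteroduplexes.
2. Pour 3% agarose in TBE, or 3 to 4% high-resolution agarose if you have it. Let the powder soak in cold buffer for ten minutes before heating so it melts without lumps.
3. Load about 5 µl using a thin comb, because overloaded bands merge. Include a 50 bp ladder, an untreated sample and a thapsigargin or tunicamycin control if available.
4. Run at 80 to 90 V for 75 to 90 minutes in a mini tank, image, and continue if needed. Post-stain, since ethidium migrates out of the bottom of the gel.
5. Quantify an unsaturated image as spliced divided by total, assigning half of any heteroduplex signal to each form. Call the result semi-quantitative.

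If the bands still touch, an 8% native polyacrylamide TBE gel at 100 V for about an hour will separate them cleanly. For human or mouse XBP1, you can instead digest the product with PstI for an hour at 37 °C. It cuts within the 26 bp intron, so the unspliced product becomes smaller fragments that resolve on 2% agarose. Heteroduplexes resist cutting and can inflate the apparent spliced fraction, so reduce them first by diluting the product tenfold into fresh PCR mix and running three more cycles.

Try one untreated and one treated sample today, then run the full set with whichever method works.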